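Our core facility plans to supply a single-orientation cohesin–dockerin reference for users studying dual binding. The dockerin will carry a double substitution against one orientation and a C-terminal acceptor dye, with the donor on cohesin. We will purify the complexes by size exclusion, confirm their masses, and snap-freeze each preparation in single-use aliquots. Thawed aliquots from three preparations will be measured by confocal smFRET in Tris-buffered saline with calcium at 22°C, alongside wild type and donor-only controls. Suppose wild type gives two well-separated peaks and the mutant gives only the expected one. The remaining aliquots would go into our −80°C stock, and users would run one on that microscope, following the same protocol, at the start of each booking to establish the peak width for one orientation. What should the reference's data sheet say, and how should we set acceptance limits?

The width of a single-orientation peak depends heavily on how many photons each burst supplies. Lower laser power or poorer alignment will broaden it, while excessive power can bleach the acceptor and add a low-FRET tail. That would undermine a width exported to other instruments, but your users will keep the same microscope and protocol, so this sensitivity helps them detect a bad session.

Concentration and time seem unlikely to cause hidden trouble. Too much sample produces coincident bursts, and extreme dilution favours dissociation, but these complexes are generally very tight and your buffer supplies the calcium they need. Any separated cohesin would appear in the donor-only population. A surviving second orientation would be more serious, yet the well-separated wild-type peaks show that you could see it, and the mutant has none. Freezing damage and preparation differences are also covered, because you validate thawed aliquots from three preparations, exactly as users will receive them.

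I would release the reference as planned. The data sheet should give the substitutions, dyes and labelling sites, confirmed masses, lot, and single-use storage at −80°C, followed by the buffer, dilution, 22°C temperature, laser power, acquisition time, burst selection and correction factors. Show the mutant, wild-type and donor-only histograms, and report peak centre, fitted width, donor-only fraction and photons per burst. Describe the width as that observed for one orientation of this labelled complex on this microscope under this protocol. Set limits for centre and width at the validation mean plus or minus three standard deviations between aliquot measurements, with a corresponding upper limit for donor-only fraction. Three preparations estimate that spread only roughly, so mark the limits as provisional until about twenty bookings have accumulated. A failed run calls for a fresh aliquot, and a second failure calls for checking the microscope.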